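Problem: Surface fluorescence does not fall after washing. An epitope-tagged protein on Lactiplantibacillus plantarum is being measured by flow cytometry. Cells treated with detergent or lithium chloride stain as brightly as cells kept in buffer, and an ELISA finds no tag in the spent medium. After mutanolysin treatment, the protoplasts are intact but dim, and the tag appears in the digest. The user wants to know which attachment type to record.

Repeat the assay alongside a sorting-motif mutant or a strain lacking every sortase, and record "tightly wall-associated" in the meantime. A housekeeping sortase deletion is insufficient if a pilus sortase remains.

Explanation: Fluorescence reports where the tag is, without identifying what holds it. Washes break only some non-covalent contacts, and removing the wall frees trapped or tightly bound proteins along with anchored ones. Cells with no sortase can therefore give these same readings. Intact protoplasts only argue against lysis.

Procedure: Save each strain's medium. Treat separate aliquots, matched by optical density times volume, with buffer, 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), or mutanolysin with 0.5 M sucrose and protease inhibitors. Include untagged cells and a known extractable protein. Measure both cells and released tag, using ELISA standards in matching buffers.

Interpretation: More tag in the mutant's medium or washes supports anchoring that depends on the motif or on sortase, even if the cells remain fairly bright. Identical profiles are inconclusive. In that event, test purified walls after boiling in SDS, or seek the peptidoglycan-linked peptide by mass spectrometry, which shows the bond directly.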